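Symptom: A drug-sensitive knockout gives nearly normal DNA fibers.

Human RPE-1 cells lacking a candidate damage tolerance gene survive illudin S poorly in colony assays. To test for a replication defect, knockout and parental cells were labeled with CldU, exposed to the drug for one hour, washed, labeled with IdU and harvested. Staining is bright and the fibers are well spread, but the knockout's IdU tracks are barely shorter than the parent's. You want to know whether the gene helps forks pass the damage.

Likely cause: IdU was added too early. The effect of illudin S on replication develops for hours after washout, probably because the drug must be reduced before it alkylates DNA. Immediate labeling can therefore make a defective line look normal.

Remedy: Delay the second label. Allowing for the lag matters more than keeping the two colors together.

1. Give 25 µM CldU for 30 minutes without drug to record the undamaged baseline, then wash.
2. Add 50 ng/ml illudin S for one hour.
3. Wash, and leave the cells for three hours in medium containing neither drug nor label.
4. Give 250 µM IdU for 30 minutes.
5. Wash with cold PBS and harvest.

Scoring: Compare the two length distributions within each condition, and summarize them as median IdU length divided by median CldU length. Forks move, finish and start during the four unlabeled hours, so do not demand touching colors or pair neighboring tracks.

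Controls: Take every genotype through the same schedule with vehicle, and check that those ratios are near one. Treated parental cells may also stay near one, so confirm that the drug worked with PCNA-K164R cells or polymerase κ depletion. If the treated knockout falls clearly below both its vehicle control and the treated parent, that supports a tolerance defect.

Adjusting the wait: Three hours is a working value based on limited fibroblast evidence, and slow adduct formation is inferred rather than measured. In RPE-1 cells, try zero, one and three hours, and keep the shortest gap that clearly separates the deficient control from wild type. BrdU pulses read by flow cytometry give an independent check. Be wary of longer waits, because RPA and γH2AX signals can rise by six hours, and shortening may then include fork collapse.

Exception: For immediate damage such as ultraviolet light, irradiate between consecutive pulses and use per-fiber ratios.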